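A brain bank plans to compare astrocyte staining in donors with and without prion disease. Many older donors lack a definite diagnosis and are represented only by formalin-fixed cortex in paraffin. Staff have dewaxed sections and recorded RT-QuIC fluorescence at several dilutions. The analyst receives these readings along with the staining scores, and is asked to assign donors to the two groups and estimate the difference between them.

The comparison depends on correct group labels. Accepting a reaction at any dilution can place unaffected donors in the prion group, which tends to shrink the difference. Unlike frozen brain, dewaxed brain generally amplifies at 10⁻² and 10⁻³ tissue, and the chief hazard there is signal from negatives. Its frequency differs among laboratories and must be established locally.

Begin with the cutting. Remove each block's exposed surface with a new blade, and take the sample with another new blade. Material transferred on a microtome can react again in fresh homogenate, so reproducibility alone does not establish that a donor was affected. Sections of doubtful history should be replaced.

Express all dilutions relative to tissue, counting a 10% homogenate as 10⁻¹. Titrate established positives, some of them weak, and dozens of negatives from 10⁻² to 10⁻⁸. Processing must match, including formic acid treatment, which reduces seeding. Recut and retest reacting negatives before deciding that further dilution is necessary.

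Then select the single dilution that best distinguishes the reference groups. A sensible starting point is 10⁻⁴, prepared by diluting the homogenate 1:1,000 in PBS with 0.1% SDS and N-2 supplement. Add 2 µL to 98 µL of reaction mixture in each of four wells. Support for this value is narrow, so the local titration decides.

Score each sample as the average of its wells' maximum fluorescence. With reader settings held constant, the threshold is the mean negative score plus five standard deviations. Test both dilution and threshold on independent known samples, since the selection set flatters them.

A donor is positive when the score exceeds the threshold and at least two wells rise. Where only one rises, add four wells and assess all eight, and cleanly recut suspect blocks. Because dilution can miss weak cases, donors reactive only at 10⁻² or 10⁻³ remain unassigned pending prion immunohistochemistry.

Only then compare astrocyte scores, reporting how the estimate changes when unresolved donors are placed in either group.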